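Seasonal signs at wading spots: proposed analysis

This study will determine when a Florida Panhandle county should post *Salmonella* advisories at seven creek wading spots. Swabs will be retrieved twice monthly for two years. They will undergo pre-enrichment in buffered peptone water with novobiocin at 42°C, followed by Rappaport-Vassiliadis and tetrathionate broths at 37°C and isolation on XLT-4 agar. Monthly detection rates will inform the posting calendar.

**Outcome.** A swab will be scored negative only if a direct plate of its pre-enrichment is negative as well as both broths. For southeastern US creek swabs under these conditions, stopping at the broths can forfeit roughly one positive in five, or more. Broth recovery also changes through the year, so signs could come down in months when the culture is failing and the organism remains.

**Laboratory work.** At biosafety level 2, staff will streak every pre-enrichment onto XLT-4 while inoculating the broths. Plates will be held at 37°C for 24–48 hours. Suspect colonies will be purified and tested with *Salmonella* antiserum, with PCR resolving doubtful reactions. Any confirmed isolate will make the swab positive, and its route will be logged. The routes will stay fixed throughout.

**Estimation.** Each monthly rate will be the number of swabs positive by any route divided by the number tested. Because the share that escapes all three routes is unknown, empty months will be described as having no detections. The posting calendar will be built on the combined rates.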